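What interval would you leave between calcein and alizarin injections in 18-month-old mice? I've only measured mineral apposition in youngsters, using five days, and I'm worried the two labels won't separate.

I would leave ten days, then collect the bones two days after the second injection. At an apposition rate of 0.5 µm per day, that gives 5 µm between labels, which is readily resolved in good sections.

- Use about seven days if trabecular bone is the priority or you are giving an anabolic treatment.
- Stretch to fourteen for slow cortical surfaces, accepting that more sites will start or stop forming between labels.

Typical intraperitoneal doses are 10 to 20 mg/kg calcein, followed by 30 mg/kg alizarin complexone. Try two or three mice first if you can, imaging the channels separately at 40x. Expect plenty of single label at this age. Where double label is absent, report apposition rate as missing rather than zero, and still report mineralising surface.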